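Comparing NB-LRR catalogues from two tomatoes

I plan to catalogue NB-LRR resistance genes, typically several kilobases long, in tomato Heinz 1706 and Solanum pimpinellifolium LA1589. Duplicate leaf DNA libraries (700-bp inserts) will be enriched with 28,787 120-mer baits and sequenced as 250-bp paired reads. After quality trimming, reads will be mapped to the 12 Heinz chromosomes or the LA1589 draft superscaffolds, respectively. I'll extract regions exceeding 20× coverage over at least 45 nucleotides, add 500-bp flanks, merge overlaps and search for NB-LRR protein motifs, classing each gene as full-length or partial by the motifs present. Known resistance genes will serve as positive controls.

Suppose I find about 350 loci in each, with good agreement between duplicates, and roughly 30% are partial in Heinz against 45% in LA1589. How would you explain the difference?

I need to consider where the classified sequence comes from. The reads only mark intervals, and the motifs are then read from each reference, so I am comparing chromosome-level Heinz sequence with a draft.

NB-LRR genes are long, repetitive and often tandemly arranged, which is where drafts tend to break. An intact gene interrupted by a contig end or scaffold gap will appear as one or two partial loci, and 500-bp flanks cannot restore missing sequence. The difference is about 105 against 158 partials, so roughly 50 affected loci would explain it, which is very plausible. Similar totals do not reassure me, because splitting can offset collapsed or missing copies. Duplicates share the same reference, and known genes may sit in well-assembled regions.

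My likeliest explanation is therefore fragmentation of the LA1589 assembly, and I would not infer greater gene decay in the wild species. I would check whether its partial loci disproportionately adjoin contig ends or runs of Ns, then compare only loci with uninterrupted flanks in both genomes. I expect the difference to shrink substantially. Assembling the enriched reads, or using long reads or PCR across the breaks, would establish whether any real truncations remain.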